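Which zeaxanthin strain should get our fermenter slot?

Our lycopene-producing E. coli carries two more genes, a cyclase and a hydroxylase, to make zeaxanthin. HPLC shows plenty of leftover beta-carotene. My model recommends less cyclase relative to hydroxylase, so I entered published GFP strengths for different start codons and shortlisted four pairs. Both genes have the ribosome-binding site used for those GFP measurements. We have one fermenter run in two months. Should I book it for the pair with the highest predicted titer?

Choose the strain after a screen, because your predictions assume that GFP's codon strengths hold on both enzymes. They can be off severalfold in either direction, even with the same ribosome-binding site. Familiar starts can reverse order, and one that looks dead on GFP may work well elsewhere. Folding of the mRNA and nearby starts are the likely reasons. Your shortlist could miss the intended ratio entirely.

Use the two months as follows.

1. Look just inside both genes for other in-frame starts. These may keep an enzyme expressed whichever codon you install.
2. Order primers with N at all three positions of each start, and combine the genes by Golden Gate assembly. Vary them together, since the best level of one depends on the other. Sequence the pool to check that the four bases are evenly mixed.
3. Plan to find a good pair without covering all 64² = 4,096. With an acceptable fraction f, screening n colonies succeeds with probability 1 − (1 − f)^n. If you assume 1% are acceptable, about 300 colonies give 95%.
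4. Prescreen by color to discard red clones that mostly retain lycopene. You cannot reliably distinguish beta-carotene from zeaxanthin by eye, so take a generous set of yellow and orange clones forward.
5. Measure zeaxanthin, both precursors and biomass alongside your current strain. Lycopene buildup points to limiting cyclase, and beta-carotene buildup points to limiting hydroxylase. Keep high producers even if their starts look absurd.
6. Sequence the leaders, rebuild them and repeat the comparison in your fermentation medium. Give the slot to the best reproducible producer. Measure the proteins before entering expression ratios in your model.

Pathway evidence for this approach is thin, and full randomization has not been shown to beat smaller pools. If assays are scarce, try the standard start and its nine single-base variants, ranked on your own genes.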